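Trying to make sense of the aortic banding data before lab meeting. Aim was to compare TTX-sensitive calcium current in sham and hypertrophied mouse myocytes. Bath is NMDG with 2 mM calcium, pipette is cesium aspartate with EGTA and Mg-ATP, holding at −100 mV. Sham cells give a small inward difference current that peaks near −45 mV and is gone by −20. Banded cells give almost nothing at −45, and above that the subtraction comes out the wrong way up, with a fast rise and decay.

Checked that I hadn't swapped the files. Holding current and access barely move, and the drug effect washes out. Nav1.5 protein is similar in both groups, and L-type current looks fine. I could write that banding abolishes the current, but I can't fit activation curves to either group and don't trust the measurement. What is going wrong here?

My best bet is that the inverted current is pipette cesium leaving through sodium channels. Cesium permeates only slightly, but in a sodium-free bath that can outweigh calcium entry. TTX blocks both, so you're measuring their sum. Reversal near −20 mV in sham and −45 mV in banded cells would explain both patterns and the failed fits.

There are three things to do:

- Replace internal cesium with impermeant NMDG. Use 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA, at pH 7.3 with HCl and with osmolality slightly below the bath's.
- Keep sodium, potassium and cesium out of the titrants and EGTA stock, and check whether the groups used different batches.
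- If outward current persists, suspect residual cell potassium or sodium, since hypertrophy raises sodium and larger cells dialyze slowly. Use 1 to 2 MΩ pipettes and compare reversal at 5 and 15 minutes, expecting a positive drift.

Once the outward component is gone, repeat both groups with 30 µM TTX at matched times, stepping from −90 to −25 mV. Compare whole current-voltage curves in pA/pF, and fit conductance only if you can measure reversal.

For lab meeting, plot each cell's reversal against capacitance and time since break-in. You can say that banding appears to shift reversal negative, but not that it abolishes the current. Less calcium entry, more efflux or both could cause that shift.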